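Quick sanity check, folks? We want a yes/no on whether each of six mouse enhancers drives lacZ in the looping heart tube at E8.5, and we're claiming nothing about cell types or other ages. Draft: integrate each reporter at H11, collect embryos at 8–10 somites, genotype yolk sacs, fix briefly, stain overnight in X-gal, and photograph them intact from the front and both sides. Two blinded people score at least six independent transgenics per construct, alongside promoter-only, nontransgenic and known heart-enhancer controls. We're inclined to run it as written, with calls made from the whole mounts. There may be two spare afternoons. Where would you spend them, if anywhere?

At 8 to 10 somites, the heart tube bulges from the ventral surface of a small, translucent embryo. X-gal has very little tissue to cross, so the penetration problems of older embryos should not produce false negatives here. The known heart enhancer will also show whether fixation and staining worked.

The strongest candidate for those afternoons is sectioning, because foregut endoderm and pharyngeal mesoderm lie just behind the heart and could look cardiac from the front. But there are also photographs from both sides, which should separate stain in the protruding loop from stain dorsal to it. Sections would distinguish myocardium from endocardium, yet either counts as a yes, and no claim about cell types is being made. I cannot see them changing enough calls to justify the work.

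Could blue in the heart come from something other than the enhancer? Integration at H11 removes most of the position effects that complicate random transgenics, and the promoter-only embryos reveal whatever the locus and vector contribute. Overnight staining can raise endogenous background, but the nontransgenic embryos measure that directly. Yolk sac genotyping keeps an unstained carrier from being confused with a noncarrier. With at least six independent transgenics and two blinded scorers, one odd embryo or one hopeful reading is unlikely to decide a construct.

An enhancer might switch on later, but that would not make a negative at this age wrong, and counting somites controls the considerable variation within E8.5 litters. Very weak activity could fall below detection, as with any reporter. Overnight development already favors sensitivity, though, and the question is whether these constructs drive visible lacZ in this structure.

Each risk I can attach to the actual claim is already covered by the anatomy, the viewing angles or the controls. I would run it as written, make the calls from the whole mounts, and keep both afternoons for something else.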